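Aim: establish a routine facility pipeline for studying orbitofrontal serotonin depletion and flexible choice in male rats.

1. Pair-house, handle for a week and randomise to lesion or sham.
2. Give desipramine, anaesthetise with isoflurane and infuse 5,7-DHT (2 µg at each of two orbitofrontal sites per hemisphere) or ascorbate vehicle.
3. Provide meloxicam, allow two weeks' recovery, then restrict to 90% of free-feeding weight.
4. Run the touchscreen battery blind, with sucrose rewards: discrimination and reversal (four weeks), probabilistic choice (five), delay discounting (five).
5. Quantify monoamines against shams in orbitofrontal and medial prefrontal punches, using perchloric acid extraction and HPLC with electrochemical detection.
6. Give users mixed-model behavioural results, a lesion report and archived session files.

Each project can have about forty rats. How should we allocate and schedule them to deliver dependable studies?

Allocation depends first on how long the lesion can be trusted to last. Two weeks of recovery and fourteen weeks of testing place tissue collection at least sixteen weeks after surgery, and any touchscreen pretraining would extend that interval.

Several familiar concerns are already handled. Desipramine protects noradrenergic terminals, and the monoamine measurements assess chemical selectivity. Medial prefrontal punches address spread, while vehicle infusions control for surgical damage. Food restriction and sucrose rewards can influence serotonin and motivation, but both groups receive them, so neither calls for a change.

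Persistence is harder to defend. Long batteries followed by a single terminal check suit lesions that destroy cell bodies and are effectively permanent. A small cortical dose of 5,7-DHT mainly removes axons, leaving most raphe neurons alive, and serotonergic axons are unusually capable of sprouting and regrowing over weeks to months. Depletion could therefore be strong during reversal, partial during probabilistic choice and substantially reduced during discounting. Because the order is fixed, recovery could masquerade as a selective role for serotonin in reversal learning.

Terminal HPLC cannot reconstruct that history. A modest deficit at week sixteen could reflect either poor surgery or a good lesion that recovered, so the lesion report would not describe the animals when most of their behaviour was recorded. Counterbalancing would spread the problem across tasks while diluting their effects, and dividing forty rats among three separate task cohorts would leave very small groups.

Reinnervation is thus a substantial risk, although its speed at this dose and site is uncertain. Two changes are warranted. First, limit each project to one task, with roughly fourteen lesioned and fourteen sham rats, and collect their tissue immediately afterwards, about six to seven weeks after surgery. Second, assign the remaining twelve rats, six per group, to tissue collection at week two, when testing begins. Each behavioural result will then be bracketed by measurements showing whether depletion was established and whether it lasted through the task.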